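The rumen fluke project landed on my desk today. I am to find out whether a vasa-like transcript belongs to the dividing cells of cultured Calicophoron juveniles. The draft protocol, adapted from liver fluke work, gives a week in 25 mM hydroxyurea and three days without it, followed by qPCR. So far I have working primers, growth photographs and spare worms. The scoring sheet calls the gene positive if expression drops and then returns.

That sheet assumes division restarts. In juvenile Fasciola, this schedule can leave EdU-positive nuclei scarce even though growth resumes, so a real neoblast transcript should remain low. The evidence is thin and cannot predict my species, and photographs won't settle it. I'll give treated and age-matched untreated worms a 24-hour EdU pulse ending at each harvest. If labelling stays suppressed, I'll expect my transcript to stay down with established neoblast markers. I'll keep the return criterion only if labelling recovers, piloting gentler exposures if necessary.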